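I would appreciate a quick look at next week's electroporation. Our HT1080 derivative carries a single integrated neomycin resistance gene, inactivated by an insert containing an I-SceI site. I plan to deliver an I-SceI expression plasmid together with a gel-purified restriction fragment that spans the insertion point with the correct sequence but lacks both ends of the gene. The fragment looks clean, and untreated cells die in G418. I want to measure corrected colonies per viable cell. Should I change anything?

Your I-SceI site is in the chromosome, so a genomic break starts recombination and the fragment simply serves as a template. Poor yields from pre-cut DNA are a concern in these cells when a donor is opened within its homology and must engage an intact locus. That expectation does not transfer to your assay, so keep your linear fragment.

Electroporate equal cell numbers with fragment plus nuclease plasmid, fragment alone and nuclease plasmid alone, balancing total DNA with empty vector. The last sample reveals any resistance arising without a template.

After about two days of recovery, seed several densities in G418. Also seed about 500 cells from each sample without drug. Count colonies after ten to fourteen days, and calculate correction frequency as resistant colonies / (cells seeded × plating efficiency).

Pick some resistant clones before staining, amplify the reporter with primers outside the donor fragment, and sequence it to confirm repair. Use your measured frequency to choose the density for replicates.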